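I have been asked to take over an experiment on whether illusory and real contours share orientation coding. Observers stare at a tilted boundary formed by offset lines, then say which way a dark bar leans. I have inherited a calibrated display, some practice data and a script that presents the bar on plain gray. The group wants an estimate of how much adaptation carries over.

What would I conclude if nothing carried over? Very little, because the script swaps the surroundings along with the contour. That alone weakens an aftereffect, however carefully I equate mean luminance. Normalizing by bar-to-bar adaptation won't rescue me, since only that reference keeps its surroundings.

So my main test needs the bar on top of the inducing pattern, with its offsets removed and its lines halfway between their former positions. Everything else about the pattern stays. I also want lines that end raggedly before the bar, to check intersections. Gray and short orthogonal lines, at equal mean luminance, become my mismatched comparisons.

Lines might bias apparent vertical, so each display gets its own unadapted baseline. I'll counterbalance blocks, fit logistic curves, subtract baseline midpoints from adapted ones, and compare those shifts within each person. Flatter curves would warn me that the texture just makes judging harder.

I expect modest transfer at best. Support for the background effect is still limited, so my own comparison must tell me its size.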